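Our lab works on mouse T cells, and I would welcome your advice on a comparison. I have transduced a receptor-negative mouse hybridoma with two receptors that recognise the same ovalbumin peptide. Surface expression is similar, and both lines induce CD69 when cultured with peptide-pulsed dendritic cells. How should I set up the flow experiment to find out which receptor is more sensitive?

Measure CD69 early, starting at about 4 hours. If you leave the cultures overnight, the poorer receptor can accumulate enough CD69 to join the better one at the plateau. That timing has only modest support, from Jurkat cells, so try your hybridomas at 2, 4, 6 and 20 hours. Choose a harvest when the better responder is above background and still gaining. Then titrate the peptide and compare the doses needed for equal CD69, checking that both lines respond alike to anti-CD3 over that same short interval.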